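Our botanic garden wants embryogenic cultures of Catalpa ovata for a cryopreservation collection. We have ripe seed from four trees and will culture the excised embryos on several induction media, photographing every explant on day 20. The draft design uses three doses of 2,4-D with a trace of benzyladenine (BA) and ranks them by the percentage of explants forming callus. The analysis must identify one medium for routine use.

We will add MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid. In the related C. bungei, mature embryos give useful green callus on this medium, whereas 2,4-D with little cytokinin gives brown callus that dies. Total callus could therefore mislead us, so we will divide green, yellow and brown counts separately by explants plated. Compact green callus will be retained through subculture on DKW and back onto MS, where embryogenic tissue should first appear. Because C. ovata may respond differently, we will also follow healthy yellow callus and let embryo production decide.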